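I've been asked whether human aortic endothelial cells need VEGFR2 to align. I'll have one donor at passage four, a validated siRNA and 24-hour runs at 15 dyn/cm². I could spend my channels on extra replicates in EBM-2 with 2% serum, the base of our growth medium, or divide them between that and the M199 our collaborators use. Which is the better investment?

The first option rests a claim about necessity on one set of surroundings. Cells can depend on a protein in one environment and manage without it in another, and replication only sharpens the answer for the environment chosen. Mine would be EBM-2, picked for convenience. If the knockdown aligned there, I might dismiss a receptor that these cells need elsewhere.

That happens in HUVECs, for unknown reasons. VEGFR2 knockdown impairs alignment and elongation in M199, with or without growth supplements, but neither in EBM-2 with 2% serum, even though shear still phosphorylates the receptor. The evidence comes from one laboratory, and for aortic cells it gives me only a suspicion.

I'll divide the channels to settle it. Control and knockdown cells will go into each base at 2% serum, four hours before flow, with donor and shear matched. I'll add Tie-2 knockdown, which suppresses both responses in HUVECs in either medium, though it needs confirming here. Then I'll test the interaction between medium and knockdown, and use the effect sizes to decide where further replicates belong.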